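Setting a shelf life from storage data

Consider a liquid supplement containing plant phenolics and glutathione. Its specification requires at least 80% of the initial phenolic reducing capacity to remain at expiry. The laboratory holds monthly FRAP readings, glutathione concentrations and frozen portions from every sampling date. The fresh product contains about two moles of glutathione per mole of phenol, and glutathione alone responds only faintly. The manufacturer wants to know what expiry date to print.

The decay curve must reflect the phenolics alone before it can support a date. At this starting ratio, a weakly responding thiol can make FRAP read about twice the proper value, and close to five times for some pairings. As glutathione oxidises in storage, that inflation can change, so even stable phenolics may appear to decay. Dividing by the initial reading does not cancel a changing bias, and deducting an electron or two per thiol generally removes too little.

Reassay the frozen portions, first adding about 2.5 moles of mercury(II) acetate per mole of remaining thiol. Larger doses cause turbidity and falsely high readings. The reagent is highly toxic and requires hazardous-waste disposal. Because this guidance rests on a few pure compounds, verify that the product stays clear, the blank is unaffected and a masked standard mixture comes within about 10% of its phenol alone.

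Next, calculate retention as 100 × masked value at each date/masked initial value, and base expiry on when the fitted curve reaches 80%, allowing for uncertainty. CUPRAC on unmasked portions would suit a separate specification for total capacity.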